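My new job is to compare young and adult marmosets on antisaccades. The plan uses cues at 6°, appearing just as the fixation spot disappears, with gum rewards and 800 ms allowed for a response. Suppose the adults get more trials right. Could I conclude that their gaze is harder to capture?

That generous window lets each animal choose its moment. When accuracy changes during processing, a pooled score rewards patience along with skill. Adults could come out ahead by starting later or by remembering the rule better, and I would wrongly credit them with a weaker reflex.

So the average couldn't tell me whether capture, lapses or timing had changed. Macaques in gap tasks show peak capture around 100 ms after the cue, but results vary among labs, and for marmosets it is only my suspicion. To check, I'll make fixation offset the signal to move, add trials where it leads the cue by 100 or 200 ms, and keep the fast responses. I'll adjust the gaps until cue-to-saccade times span 0–300 ms, then plot accuracy against them. If there is a dip, I'll compare its size and the recovery to 75% correct, estimating lapses only where each age's curve is flat.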